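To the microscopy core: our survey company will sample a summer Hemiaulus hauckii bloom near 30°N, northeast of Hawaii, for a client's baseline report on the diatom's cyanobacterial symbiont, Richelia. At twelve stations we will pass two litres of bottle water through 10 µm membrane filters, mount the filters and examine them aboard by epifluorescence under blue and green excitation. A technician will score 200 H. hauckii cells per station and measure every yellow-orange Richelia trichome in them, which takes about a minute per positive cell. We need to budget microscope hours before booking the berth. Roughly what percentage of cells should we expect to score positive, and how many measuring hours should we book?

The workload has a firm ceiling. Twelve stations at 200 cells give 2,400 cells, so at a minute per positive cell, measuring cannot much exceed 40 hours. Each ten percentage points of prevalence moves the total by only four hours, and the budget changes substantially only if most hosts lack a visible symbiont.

So far I have assumed that a symbiont, if present, will be visible as a yellow-orange trichome. Presence is a good bet, because nitrogen fixation is valuable in this nitrate-poor water. Visibility would seem equally safe, and no argument from the stated facts exposes the exception. Only experimental work on these blooms indicates that their Richelia can fluoresce red and be completely hidden on a membrane, even when nearly every host contains it. The cause of the colour is unsettled, and the observation may not extend to other regions.

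That separates the two budgets. Filters would yield almost nothing to measure, while a preparation that exposed the trichomes would bring the workload back towards 40 hours. Pressing living cells under a coverslip does expose them, at some cost in handling time.

Expect roughly zero percent positive as written, which risks a false baseline for your client. Switch to live net material, gently crushed on glass, and score trichomes by morphology whatever their colour. Book about 40 measuring hours, with slide work extra. A side-by-side look at filtered and crushed cells at station one will show whether this bloom behaves as expected.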